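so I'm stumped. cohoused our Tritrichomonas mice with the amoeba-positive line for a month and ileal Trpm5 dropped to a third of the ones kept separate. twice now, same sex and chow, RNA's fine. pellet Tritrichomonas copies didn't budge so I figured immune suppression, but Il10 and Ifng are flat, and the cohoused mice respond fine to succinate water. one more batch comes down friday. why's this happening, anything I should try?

My best bet is that your cohoused mice have fewer Tritrichomonas in the cecum. Pellets may mostly reflect shedding, so their copies can hold steady while cecal burden, the better guide to the ileal tuft response, falls. The normal response to succinate water says the tuft cell and ILC2 circuit works, which also points to a weaker stimulus.

On Friday, collect cecal contents, pellets and distal ileum from each mouse in both groups. Weigh and snap-freeze about 150 mg of contents for protist and amoeba qPCR, keeping some for 16S and succinate. Work quickly and at the same time of day, because succinate turns over fast. Don't rely on ileal contents, where protist qPCR is erratic, or on cecal succinate, which can stay high despite a weaker response. Also fix some ileum for DCLK1 counts to confirm that Trpm5 is tracking tuft cell numbers.

Plot each mouse's Trpm5 against its cecal copies. If the cohoused mice carry less and both groups fall on one line, that supports burden as the explanation, though it doesn't prove cause. A gap at similar burdens suggests something more. The amoeba, or bacteria that came with it, could be changing protist metabolism, consuming succinate or displacing protists from the ileum. In that case also try a lower succinate dose, since the usual 100 to 150 mM could mask partial inhibition, which flat Il10 and Ifng don't exclude.

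Cohousing transfers the whole microbiota, so save fresh feces from the amoeba line. Gavaging Tritrichomonas mice with either purified cysts or a cyst-free bacterial fraction, checked by PCR, would then show which is responsible.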